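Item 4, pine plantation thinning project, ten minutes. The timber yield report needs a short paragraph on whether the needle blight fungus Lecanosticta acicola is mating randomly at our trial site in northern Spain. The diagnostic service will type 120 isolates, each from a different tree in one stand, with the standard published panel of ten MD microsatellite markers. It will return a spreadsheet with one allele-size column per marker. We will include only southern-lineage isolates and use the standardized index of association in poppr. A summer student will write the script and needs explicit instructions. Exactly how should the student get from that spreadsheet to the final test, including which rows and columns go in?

The index of association asks whether alleles at different markers occur together more often than chance allows. Random mating shuffles them, so we need to consider what else could hold them together.

Start with the rows. This fungus spreads by asexual spores as well as sexual ones, so different trees can carry the same clone. Repeated clones create association even when mating is random, which is why each genotype should count once. Mixing lineages or distant sites would also create it, but using one lineage in one stand largely removes that concern.

The columns are easier to take on trust. Ten marker names suggest ten independent places in the genome, yet microsatellites are usually chosen because they amplify and vary, often without being mapped. Two could be close neighbours, or even amplify the same repeat. That would do little harm when identifying clones, but here a single such pair could make the whole test significant, and clone correction would not remove it. I do not know that this panel contains one. However, locating the primers is a short computer job, and correlations in the spreadsheet alone cannot distinguish physical linkage from clonality.

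Finally, markers with only one allele carry no information, and a handful of distinct genotypes gives little power. A nonsignificant result therefore means only that random mating was not rejected.

First BLAST the primers against the reference genome; where markers overlap or lie within roughly 50 kb, keep only the most variable, since linkage is a risk. Keep southern-lineage rows with complete calls and variable marker columns only. Import with df2genind(ploidy = 1), apply clonecorrect(strata = NA), then run ia(sample = 999). Report rbarD, its p-value, and genotype and marker counts. I am fairly confident that p below 0.05 then indicates nonrandom mating.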